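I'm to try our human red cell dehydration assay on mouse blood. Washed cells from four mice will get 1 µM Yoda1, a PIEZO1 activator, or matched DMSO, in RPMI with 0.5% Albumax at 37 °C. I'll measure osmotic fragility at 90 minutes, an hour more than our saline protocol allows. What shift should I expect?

Most people would worry that mouse cells lyse at a different tonicity, but each animal supplies its own baseline. What bothers me is the single reading, timed from a setting where the response is quick. Anything that slows a process makes it look absent for a while. Campylobacter isolates that make hydrogen sulfide slowly get typed as non-producers on day three, though most blacken the test strip by day five.

My day three would be the 90-minute sample, and I could end up writing that mouse cells ignore Yoda1. Human cells at this dose dehydrate within 30 minutes in saline with 2 mM calcium, yet in RPMI/Albumax they match vehicle for about 3 hours and separate only around 6, probably because the medium has less calcium. I can't assume those times for mice, but I suspect I'd see no shift.

To find out, I'll sample treated and vehicle cells at 0.5, 3, 6 and 24 hours. I'll also dose mouse and human cells for 30 minutes in the calcium saline, the human ones as a known positive. If even those don't move toward lower tonicity, I'll check the drug and assay.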